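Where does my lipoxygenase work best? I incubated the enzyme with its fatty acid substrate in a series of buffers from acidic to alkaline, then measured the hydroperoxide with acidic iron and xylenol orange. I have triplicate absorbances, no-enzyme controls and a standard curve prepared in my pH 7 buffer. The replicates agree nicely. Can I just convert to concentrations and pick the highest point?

**Best answer:** Not yet. The color produced per unit of hydroperoxide in this FOX assay depends on the sample's buffer and pH, despite the reagent's large acid excess. In Tris–HCl, equal concentrations can give about twice the signal at pH 10 as at pH 8, enough to create a false optimum.

Make standards and a blank in every buffer at every pH, and fit each linear region separately. Calculate concentration as (sample absorbance − control absorbance) / matching slope, then compare rates. Evidence on the effect's size is limited, so rely on your own slopes.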